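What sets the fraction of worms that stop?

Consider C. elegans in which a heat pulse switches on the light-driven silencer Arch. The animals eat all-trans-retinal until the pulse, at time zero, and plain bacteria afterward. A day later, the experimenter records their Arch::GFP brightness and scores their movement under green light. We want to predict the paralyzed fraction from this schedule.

Only retinal-bound Arch silences cells, so protein and retinal must coincide. If feeding ends at time w, free retinal lasts until roughly w + 6 hours at most, an estimate inferred from behavior. Arch activity barely begins at hour 6 and matures around hour 12. With w = 0, these intervals scarcely overlap, predicting essentially no paralysis regardless of brightness.

Therefore, feed through hour 24. Bound retinal then sustains responses for at least another day. To check the explanation, give nonresponders retinal for 3 hours, which should load their existing Arch.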